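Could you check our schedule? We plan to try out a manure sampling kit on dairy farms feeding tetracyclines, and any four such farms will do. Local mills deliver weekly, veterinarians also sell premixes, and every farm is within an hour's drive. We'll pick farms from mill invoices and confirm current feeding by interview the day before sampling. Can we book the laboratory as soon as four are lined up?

You might fear that treatment will have ended before you arrive, but the previous day's interview covers that.

More interesting is your reliance on two sources that can overlook the same things, which makes their agreement a poor sign of completeness. Two antibody-based maps of where a protein binds DNA can likewise omit the same occupied sites, possibly because other machinery obstructs both. On farms, premixes sold by veterinarians bypass mill invoices and can go unreported in interviews, so some users look like nonusers.

That may well happen in your area, and it would matter if you were counting users or choosing untreated controls. But any four users will serve you, and overlooking a fifth cannot make those four unsuitable. Select from the invoices, book the laboratory, and confirm feeding by interview as planned.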